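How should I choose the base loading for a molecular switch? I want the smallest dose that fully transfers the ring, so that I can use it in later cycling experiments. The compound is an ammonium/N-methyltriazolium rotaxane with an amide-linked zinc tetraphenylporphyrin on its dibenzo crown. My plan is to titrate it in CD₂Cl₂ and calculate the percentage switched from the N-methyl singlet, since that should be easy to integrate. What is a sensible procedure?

First get the identity of the switched peak right. On this crown, deprotonation sends the N-methyl downfield by around half a ppm. Porphyrin-free shuttles send it upfield, so if you search on that side, you could score a successful dose as zero and keep adding base.

1. Record the protonated compound. Assign the triazolium C–H, the CH₂ next to the triazolium and the CH₂ groups on either side of the ammonium, using 2D spectra where needed.

2. Add measured portions of base, recording a spectrum after each. Leave enough relaxation time for reliable integrals.

3. Identify the switched form by three changes together. The C–H should be about 1.5 ppm further downfield, its neighbouring CH₂ about 0.7 ppm further downfield, and the ammonium's CH₂ groups about 1.2 ppm further upfield. These mainly report charge and hydrogen bonding to the crown, and the porphyrin leaves their pattern intact. The link to ring position is a spectral assignment that has not been tested against another technique.

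4. Calculate the fraction switched from one of those signals that is well resolved. If the two forms give separate peaks, divide the switched integral by the sum of both integrals. If they give one averaged peak, divide its displacement by the full displacement at the plateau.

5. Find the lowest dose at which the starting form is no longer detectable or the displacement levels off.

6. Reprotonate and check that all three signals roughly return. If they conflict or stay displaced, you have not confirmed reversible switching and should resolve that before cycling.

You can integrate the methyl as a cross-check once you have matched its peaks to these states, but do not cite its direction as proof that the molecule folds. Take forward the smallest dose that gives the complete, reversible change in the three station signals.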